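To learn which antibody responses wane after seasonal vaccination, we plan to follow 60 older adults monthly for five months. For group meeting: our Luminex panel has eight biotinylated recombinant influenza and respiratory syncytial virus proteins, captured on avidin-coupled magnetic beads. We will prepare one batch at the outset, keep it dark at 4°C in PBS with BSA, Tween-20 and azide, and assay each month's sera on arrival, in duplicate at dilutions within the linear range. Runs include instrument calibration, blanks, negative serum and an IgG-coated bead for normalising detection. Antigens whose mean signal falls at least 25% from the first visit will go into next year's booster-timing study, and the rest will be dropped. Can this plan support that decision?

The decision rests on a 25% fall in signal meaning a fall in antibody. Sixty people measured repeatedly in duplicate should give adequate precision for a mean change of that size, and working in the linear range deals with saturation. Blanks and negative serum track background, while calibration and the IgG-coated bead cover drift in the reader and detection reagent.

However, the first and last sera also meet beads of different ages. Darkness protects the dyes, azide prevents microbial growth, and biotin should largely stay bound to avidin, but none of this ensures that the proteins stay folded for five months at 4°C. Recombinant viral proteins can lose conformational epitopes in storage, each at its own rate.

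Would the controls reveal that? Blanks and negative serum would stay low, and the IgG bead would report nothing about the viral antigens. Duplicates would agree because both contain the same aged beads. An antigen that lost 30% of its binding activity could therefore cross the threshold with no change in anyone's antibodies. Even a 15% loss would turn a true 12% decline into an apparent 25%. The beads may prove stable, but storage time and time since vaccination advance together, so this design cannot separate them. Next year's study could end up selecting the least stable proteins.

A frozen positive serum pool run monthly would expose drift, although correction would be imperfect because people recognise different epitopes. Since the selection is not needed until follow-up ends, it is simpler to remove the difference in bead age altogether.

The plan cannot support the decision as written. Aliquot and freeze each month's sera at −80°C, then assay them after the last visit on freshly loaded beads, with all of each participant's visits on one plate. Apply the 25% rule to those measurements.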